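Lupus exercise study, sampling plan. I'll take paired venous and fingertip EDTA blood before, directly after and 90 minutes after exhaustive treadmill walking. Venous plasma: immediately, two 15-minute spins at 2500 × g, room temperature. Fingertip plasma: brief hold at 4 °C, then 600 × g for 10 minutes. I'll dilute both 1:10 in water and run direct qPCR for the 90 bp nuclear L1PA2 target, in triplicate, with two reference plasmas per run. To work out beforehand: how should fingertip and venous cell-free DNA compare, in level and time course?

If I imagine this comparison coming out wrong despite tight triplicates and perfect reference plasmas, I have to look before the PCR, because the references never go through collection or spinning.

My first suspect is the gentler fingertip spin. Direct PCR would lyse any remaining leukocytes, and at about 6.6 pg each, just two per microlitre would add 13 ng/ml, comparable to a resting level. Would they remain, though? I roughly estimate that even a lymphocyte in cold plasma could sediment ten centimetres or more in ten minutes at 600 × g, whereas a fingertip sample is only about a centimetre deep. What stays suspended is mainly platelets, which would matter for mitochondrial DNA but carry no nuclear L1PA2. Conversely, 2500 × g is a routine force that should not appreciably rupture fresh leukocytes. Both methods should give plasma essentially free of nucleated cells, provided I pipette well clear of the buffy coat.

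Working further back, I reach the finger itself. Puncture and squeezing could add DNA from damaged cells or dilute the blood with tissue fluid. With freely flowing drops, I would expect extra scatter and an occasional high resting value, but little that could conceal a severalfold rise. A brief cold hold in EDTA gives leukocytes too little time to break down appreciably.

I therefore expect fingertip and venous cell-free DNA to be similar in level and to move in parallel, since both sample the same circulating pool. As a rough estimate, both should rise two- to fourfold directly after exhaustive walking, then fall to near baseline by 90 minutes, because DNA released during exercise clears quickly. Lupus may alter an individual's baseline, but it should do so at both sites. Fingertip values will probably be noisier and may show a modest offset, which the pairing will measure. I would keep the sampling plan as it is.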